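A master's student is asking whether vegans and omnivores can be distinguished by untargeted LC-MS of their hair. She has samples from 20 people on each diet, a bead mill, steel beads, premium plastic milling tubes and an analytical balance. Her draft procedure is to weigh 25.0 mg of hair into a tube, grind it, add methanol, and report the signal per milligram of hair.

**1. Which change would most improve her procedure, and why?**

She should move the ground hair to a clean tube before it meets any solvent. Steel beads score even premium plastic, and methanol leaches contaminants from the scored surface. These add false features and may weaken true ones through ion suppression. Blanks can identify the false features but cannot undo the weakening. Transferring costs some powder, but weighing corrects for that.

**2. What should she do at the bench?**

She rinses the milling tubes three times with methanol, washes the beads three times each with water and isopropanol, and dries both fully. She vacuum-dries the washed hair until its mass is steady, about five hours, then grinds short, dry pieces with three beads for roughly 30 seconds.

Next she pours the powder alone into a tared microcentrifuge tube and records its mass, without scraping or rinsing out the remainder. She adds 1 mL of methanol, sonicates for one hour in an ice bath, and spins until the liquid is clear. A fixed volume goes into another clean tube for vacuum evaporation at room temperature. She dissolves the residue in 100 µL of 1:1 acetonitrile and water and places it in a glass insert.

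Beforehand, she uses spare hair to find the briefest grind at which blank-filtered feature counts stop rising. A pooled extract shows which injection volume yields the most features with little saturation.

**3. If 20.0 mg reaches the new tube, how should she calculate and check her results?**

She divides each intensity by 20.0 mg. Using the original 25.0 mg would make the values 20% too low. She keeps only features reaching three times their intensity in blanks that underwent every step, including grinding and a mock transfer.

No general size of benefit is established, so she compares feature counts and total signal in those blanks against blanks extracted in milled tubes. She also searches the hair data for polymer series, since empty tubes may wear differently and debris can accompany the powder.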